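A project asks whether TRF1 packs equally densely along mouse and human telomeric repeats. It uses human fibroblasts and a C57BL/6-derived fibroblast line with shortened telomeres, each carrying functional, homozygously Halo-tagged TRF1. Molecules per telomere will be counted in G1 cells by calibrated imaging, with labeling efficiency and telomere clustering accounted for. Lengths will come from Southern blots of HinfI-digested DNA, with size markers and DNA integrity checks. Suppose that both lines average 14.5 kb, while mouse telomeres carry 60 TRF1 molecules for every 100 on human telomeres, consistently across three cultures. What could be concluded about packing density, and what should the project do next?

Packing density is the number of TRF1 molecules divided by the length of telomeric repeats. The numerator looks sound. Homozygous functional tagging leaves no untagged pool, G1 selection avoids replicated telomeres, and labeling efficiency and clustering are accounted for. Agreement across three cultures makes a chance difference unlikely.

The denominator is less secure. A HinfI fragment contains the repeat tract plus whatever subtelomeric and variant sequence lies between it and the nearest cut site. That extra DNA commonly contributes a few kilobases in human cells, and mouse chromosome ends have different adjacent sequences, so there is no reason to assume an equal contribution. Size markers and integrity checks establish that the fragments are sized correctly and are intact, but cannot say how much of each is TTAGGG. Two averages of 14.5 kb can therefore conceal different amounts of TRF1 binding sequence. An offset that would be minor for ordinary, very long C57BL/6 telomeres matters much more in a shortened line.

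For illustration, if human fragments included 3 kb of flanking DNA, their repeats would span 11.5 kb. Equal packing would then require mouse repeats of about 6.9 kb, leaving 7.6 kb of flank. That is a large difference, and it may not exist, but these blots cannot exclude it. A smaller excess would explain part of the gap, while shorter mouse flanks would mean that the density difference was underestimated. What can be concluded is that this mouse line carries 40% fewer TRF1 molecules per telomere at a similar terminal fragment length.

The project should next measure the repeat tracts directly in both lines, using long-read telomere sequencing that spans from the subtelomere to the chromosome end, and recalculate density from the existing counts. If mouse tracts are about 60% as long as human tracts, the data support equal packing. If the tracts are similar in length, the mouse line does carry about 40% less TRF1 per kilobase, and any other ratio should be used to correct the estimate before a mechanism is pursued.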